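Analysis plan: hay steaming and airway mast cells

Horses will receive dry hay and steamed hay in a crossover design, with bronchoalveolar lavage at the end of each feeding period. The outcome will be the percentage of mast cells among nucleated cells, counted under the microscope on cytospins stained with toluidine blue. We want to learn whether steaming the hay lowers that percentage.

The usual approach is to take mast cell markers at face value, which can mislead in horse lavage single-cell sequencing. Under at least one EquCab3.0 annotation, the prominent marker called RET is probably tryptase, and its protein needs checking. Our outcome, however, comes from stained granules and involves no gene symbols, so that flaw cannot affect it. A reader blinded to diet will count the metachromatic cells. We will compare diets within horses, allowing for feeding period, and report the mast cell percentages as counted.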